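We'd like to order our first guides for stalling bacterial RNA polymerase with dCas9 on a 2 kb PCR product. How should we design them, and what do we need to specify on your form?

Design guides that pair with the non-template (coding) strand, so polymerase meets the strongly blocking, PAM-proximal side. For S. pyogenes dCas9, find CCN on the coding strand and take the reverse complement of the next 20 bases as your spacer.

Choose three unique sites with 40 to 60% GC, at least 100 bp downstream of the transcription start and placed so stalled and run-off RNAs separate clearly. Add a non-targeting control.

On the form, give each spacer 5′ to 3′ without the PAM, and specify single-guide RNA, the standard S. pyogenes scaffold and no 5′ extensions. About 2 nmol each is plenty. Attach the template sequence with the promoter marked so orientation can be checked.

For your first test, prebind 100 nM loaded dCas9 to 10 nM DNA before starting transcription.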